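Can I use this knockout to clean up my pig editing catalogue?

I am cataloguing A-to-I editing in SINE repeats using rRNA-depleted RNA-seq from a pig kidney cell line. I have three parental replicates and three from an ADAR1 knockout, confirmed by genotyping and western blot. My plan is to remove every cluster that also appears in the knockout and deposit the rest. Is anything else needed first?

Best answer: That subtraction could delete much real editing. ADAR2 also edits repeats, mainly in introns, and can sustain nearly half the cluster editing level even outside neurons.

Sequence an ADAR1/ADAR2 double knockout and recount your parental clusters as E = G/(A+G) over reference adenosines. Keep well-covered clusters where 1 − E(double)/E(parental) ≥ 0.85, reject essentially unchanged ones, and leave the rest ambiguous. Your single knockout measures only ADAR1 dependence.

Results vary between labs, and pig cells may differ, so check whether A-to-G clusters still outnumber C-to-T controls in your ADAR1 knockout.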